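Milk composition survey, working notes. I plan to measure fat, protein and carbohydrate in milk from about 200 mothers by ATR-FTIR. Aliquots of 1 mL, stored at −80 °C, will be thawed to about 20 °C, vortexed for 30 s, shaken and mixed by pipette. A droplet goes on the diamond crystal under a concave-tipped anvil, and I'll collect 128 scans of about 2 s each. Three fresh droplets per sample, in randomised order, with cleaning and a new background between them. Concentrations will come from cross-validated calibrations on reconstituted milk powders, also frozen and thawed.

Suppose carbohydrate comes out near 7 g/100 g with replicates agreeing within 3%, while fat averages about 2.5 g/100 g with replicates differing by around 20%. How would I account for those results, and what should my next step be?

ATR senses only the first micrometre or two above the crystal. Dissolved lactose is represented faithfully there, but fat travels in globules several micrometres across. At a rough rise rate of 0.5 µm/s, these can leave that layer within seconds, and my acquisition lasts over four minutes. Freezing also damages globules, encouraging clumps that rise faster and free fat that sticks to the diamond. Vortexing cannot prevent separation after loading, and powdered milks, usually homogenised, will not calibrate it away.

Precise, plausible carbohydrate therefore argues against a general instrument fault, while the fat scatter points to unrepresentative sampling at the surface. Creaming would also explain a mean below the usual 3–4 g/100 g or so, although adhesion could push individual readings upwards. I should not attribute the low value to the mothers, and more replicates would not remove the bias.

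Before running the survey, I will record successive short spectra from single droplets and watch the ester band near 1745 cm⁻¹ for drift. I will then test warming to about 40 °C and sonicating, checking against solvent extraction, and measure fat separately if they still disagree.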